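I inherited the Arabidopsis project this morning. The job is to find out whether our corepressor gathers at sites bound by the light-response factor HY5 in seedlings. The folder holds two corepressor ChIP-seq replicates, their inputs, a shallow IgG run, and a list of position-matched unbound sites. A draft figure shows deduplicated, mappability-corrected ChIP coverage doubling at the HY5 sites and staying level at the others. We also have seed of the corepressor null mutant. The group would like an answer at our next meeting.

Nobody has plotted the inputs, so I will start there. If chromatin at HY5 sites is simply easier to shear and recover, it could account for the whole doubling. The read cleanup would leave that intact, the unbound sites might not share it, and I cannot trust shallow IgG to expose it.

Once I know that the inputs match in material, protocol and depth, I need four identically processed profiles, covering ChIP and input at both site sets. For each bin I will take (HY5-site ChIP/HY5-site input)/(control ChIP/control input) and put the raw counts through Fisher's exact test. I will also shuffle the site labels and tighten my cutoff if clearly more than 1% of shuffled bins reach P < 0.01. An established target should stay enriched.

If the ratio sits near one, I will tell the group that nothing is detectable beyond input, although a few loci could still be bound. A higher ratio sends me looking for an input dip. Even without one, active promoters can enrich nonspecifically, so I should sow the mutant now. I want to see the enrichment vanish there with the same antibody before I call it binding.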